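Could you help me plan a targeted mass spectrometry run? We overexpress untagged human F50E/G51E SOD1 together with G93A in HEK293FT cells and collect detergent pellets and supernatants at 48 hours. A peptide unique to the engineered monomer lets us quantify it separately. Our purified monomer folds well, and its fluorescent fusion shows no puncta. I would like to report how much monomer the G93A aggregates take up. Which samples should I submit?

Start with both fractions from cells expressing the untagged monomer alone, prepared exactly like your co-transfections, plus wild-type and A4V standards. Calculate pellet divided by supernatant for each.

Expect the monomer by itself to be roughly as insoluble as strongly aggregating A4V. Good folding in a tube and an absence of puncta do not predict detergent solubility, and your peptide identifies the protein without revealing why it sedimented. Unless its baseline approaches wild type, you cannot call the pelleted amount uptake. Subtraction will not rescue the estimate, because G93A may change that baseline.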